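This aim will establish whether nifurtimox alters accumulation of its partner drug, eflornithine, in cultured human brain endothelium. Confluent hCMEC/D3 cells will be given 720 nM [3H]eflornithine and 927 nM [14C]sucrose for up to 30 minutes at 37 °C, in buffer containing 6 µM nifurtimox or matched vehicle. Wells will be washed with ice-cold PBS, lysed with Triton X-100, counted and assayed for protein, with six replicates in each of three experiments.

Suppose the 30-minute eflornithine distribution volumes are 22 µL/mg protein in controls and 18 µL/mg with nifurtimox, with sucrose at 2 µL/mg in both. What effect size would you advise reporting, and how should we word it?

I'll follow an eflornithine molecule into the well. It is small and polar, so over the 30 warm minutes it either enters a cell, largely through a carrier, or stays in the fluid around the monolayer. Sucrose reports how much of that fluid survives washing. Since that is 2 µL/mg in both arms, the cell-associated volumes are 20 and 16 µL/mg.

Meanwhile, the cell is meeting nifurtimox, which can generate oxidative stress. Could it be injured enough to leak? I'd need roughly a fifth of the accumulated label to escape, which seems unlikely after half an hour at 6 µM. The unchanged sucrose space also gives no hint of damage.

Then comes the wash, when my molecule suddenly faces drug-free buffer. It could leave, but the cold sharply slows its carriers and it crosses lipid poorly. Any equal fractional loss would cancel in the ratio, so the treated wells would have to lose about 20% more during a brief cold rinse. I see no reason to expect that. Triton then releases essentially what the cells held at 30 minutes.

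I would report a 20% reduction, or 4 µL/mg, with a confidence interval based on the three experiments. Provided that interval excludes zero, I'd write: "Nifurtimox (6 µM) reduced sucrose-corrected [3H]eflornithine accumulation in hCMEC/D3 cells at 30 minutes by 20%, from 20 to 16 µL/mg protein, with no change in sucrose space." I'd keep the word accumulation, since the measurement reflects both entry and exit.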